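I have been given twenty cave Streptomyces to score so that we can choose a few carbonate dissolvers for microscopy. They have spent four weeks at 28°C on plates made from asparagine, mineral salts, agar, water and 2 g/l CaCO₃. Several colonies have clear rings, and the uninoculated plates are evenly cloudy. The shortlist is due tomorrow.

Could the medium be hiding good candidates? That would worry me if every plate contained glucose, which can suppress clearing by cave Streptomyces on minimal agar. I would then need sugar-free plates alongside them. But this recipe has no added sugar, so that suppression cannot be at work, and I can read the plates as they are. I will record growth and clearing separately, check each ring against the uninoculated plates, and shortlist the isolates with distinct halos. The others go down as showing no detectable dissolution on this medium.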